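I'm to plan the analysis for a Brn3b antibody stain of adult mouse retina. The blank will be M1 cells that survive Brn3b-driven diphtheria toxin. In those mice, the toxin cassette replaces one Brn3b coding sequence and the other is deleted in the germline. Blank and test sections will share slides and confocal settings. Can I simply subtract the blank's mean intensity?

Staining drift is the obvious concern, but shared slides take care of it.

What makes me pause is a negative defined by a missing response, because real activity can fall short of triggering one. A bacterial gene can be duplicated without the neighboring marker that's supposed to announce it. Similarly, ordinary M1 survivors, probably sublethally dosed, hold enough Brn3b that deletion shrinks them and loosens entrainment. Subtracting their signal would erase real expression.

But hidden Brn3b needs a gene to encode it, and these mice have no coding copy on either chromosome. Whatever fluorescence their cells show is background. I'll average the blank cells on each slide and subtract that value from each test cell.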